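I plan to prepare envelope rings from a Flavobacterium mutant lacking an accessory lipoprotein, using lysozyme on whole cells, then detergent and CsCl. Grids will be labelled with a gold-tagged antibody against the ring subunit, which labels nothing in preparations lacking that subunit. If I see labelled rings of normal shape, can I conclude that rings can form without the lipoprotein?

You're treating enclosed material, some of which may escape and carry over. Sputum RNA similarly retains bacterial DNA, probably because unbroken bacteria shield it from removal. In your preparation, surviving peptidoglycan may well bind OmpA-like proteins into abundant particles. When purity matters, the answer is to lyse first, digest the high-speed pellet with lysozyme and EDTA at 37 °C, and pellet again.

To mislead you, though, those particles would have to pass for your ring, and your antibody distinguishes them. Debris can make rings harder to find, but it can't supply correctly shaped, specifically labelled ones. So yes, that conclusion would hold. Run the preparation as planned and record the labelled rings.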